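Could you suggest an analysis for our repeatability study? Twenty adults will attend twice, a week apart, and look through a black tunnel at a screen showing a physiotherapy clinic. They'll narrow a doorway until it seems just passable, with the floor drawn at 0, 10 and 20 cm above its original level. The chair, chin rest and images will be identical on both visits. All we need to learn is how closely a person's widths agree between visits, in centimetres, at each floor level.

Each width comes straight from where a participant stops the doorway. Eye height enters the analysis only if you go on to form a ratio. That is where these displays cause trouble, since perceived eye level can stray from the vanishing point and follows the floor upward. Your question concerns agreement in centimetres and needs no such denominator.

Use the standard agreement analysis. At each floor level, subtract each person's first-visit mean from their second. Plot these differences against their two-visit averages, and report the mean difference with limits of agreement at 1.96 standard deviations on either side.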